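## Small staining volumes can undercount CD63

With at least one anti-CD63 antibody at 10 µg/mL, staining 1 × 10^7 small extracellular vesicles in 25 µL instead of 100 µL cuts the CD63-positive percentage about fourfold. This happens with vesicles from at least one melanoma line, metabolically labelled with a fluorescent lipid, stained in suspension and read by fluorescence-triggered flow cytometry. CD81 and CD9 percentages on the same vesicles do not change significantly.

The usual approach is to titrate antibody in one small volume and take a plateau as complete staining. Here the plateau misleads, because doubling anti-CD63 from 10 to 20 µg/mL in 25 µL gives no significant gain. You would accept the low value and miss most of the detectable CD63-positive vesicles.

## Vesicle input matters too

In 25 µL, lowering the input from 1 × 10^7 to 2.5 × 10^6 vesicles raises the CD63-positive percentage, while CD81 and CD9 are unaffected. These numbers refer to labelled vesicles counted by flow cytometry, which are only a subset of all particles present.

High vesicle concentration is the likely explanation for the loss, although too little antibody per vesicle remains an alternative. A larger volume at the same antibody concentration addresses both.

## Stain CD63 in 100 µL

By default, stain 1 × 10^7 vesicles with 10 µg/mL anti-CD63 (1,000 ng) in 100 µL for 45 minutes at room temperature, before any fixation. This takes four times as much antibody as 25 µL, and complete labelling is still unproven.

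To save antibody on the other markers, stain another 1 × 10^7 vesicles in 25 µL with 5 µg/mL anti-CD81 (125 ng) and 2.5 µg/mL anti-CD9 (62.5 ng). This gives comparable percentages to 100 µL with a quarter of the antibody. If these antibodies must share a tube with anti-CD63, use 100 µL and keep the same concentrations.

## Compare volumes before scaling down

Whether the loss extends to other clones, fluorophores, markers or vesicle sources is unknown, so check each new combination, even when the antibody looks saturating.

Split one preparation and stain 1 × 10^7 vesicles in both 25 and 100 µL at the same antibody concentration (10 µg/mL for CD63), ideally in triplicate. Use matched isotype controls and the same wash and acquisition dilution. If the percentages agree, use 25 µL for that antibody at that vesicle input. If 100 µL gives a higher percentage, stay at 100 µL.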